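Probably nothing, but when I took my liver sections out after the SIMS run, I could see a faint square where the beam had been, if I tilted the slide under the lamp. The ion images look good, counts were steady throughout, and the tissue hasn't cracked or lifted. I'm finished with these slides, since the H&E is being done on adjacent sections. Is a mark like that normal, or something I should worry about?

Yes, that's normal, and nothing to worry about. The beam removes a little material and slightly alters the surface it scans, so that patch reflects light differently when you tilt the slide. With steady counts, good images and intact tissue, there's no reason to doubt the data, and your adjacent sections for H&E are unaffected.

Before you discard the slides, take a quick photo under the lamp with the square and tissue outline in view. It records exactly where you imaged, which makes finding the same region on the H&E much easier.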